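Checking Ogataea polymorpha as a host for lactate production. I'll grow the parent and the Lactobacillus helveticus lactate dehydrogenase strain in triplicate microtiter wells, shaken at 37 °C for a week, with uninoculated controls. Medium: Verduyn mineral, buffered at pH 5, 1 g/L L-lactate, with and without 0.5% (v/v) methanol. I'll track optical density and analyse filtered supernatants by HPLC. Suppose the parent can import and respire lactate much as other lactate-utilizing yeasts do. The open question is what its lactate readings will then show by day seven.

The lactate concentration is fairly low, so could uptake be too slow for consumption to show? At 1 g/L, lactate is about 11 mM. Yeast lactate-proton symporters of the Jen1 type typically half-saturate at roughly a few tenths of a millimolar to 1 mM, so a comparable carrier would start near its maximum rate and stay effective until most of the lactate had gone. At pH 5 there is a suitable proton gradient, and about 7% of the lactate is undissociated acid, which can also diffuse in. There is no glucose to repress uptake. The concentration is ample.

The total amount is also small for a week of aerated growth. It would support roughly 0.3 to 0.5 g/L of dry biomass, which even a slowly growing culture should reach within a few days. Methanol at 0.5% is about 4 g/L and may alter the timing, but it also supplies more cells to consume lactate.

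By day seven, the parent's lactate should therefore be far below the starting value, probably near or below the HPLC detection limit, with or without methanol. Uninoculated wells should remain around 1 g/L, or slightly higher with evaporation. OD should rise modestly on lactate alone and further with methanol. Loss of lactate relative to those blanks will show that the host consumes it, meaning that titres from the engineered strain represent production minus reconsumption.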